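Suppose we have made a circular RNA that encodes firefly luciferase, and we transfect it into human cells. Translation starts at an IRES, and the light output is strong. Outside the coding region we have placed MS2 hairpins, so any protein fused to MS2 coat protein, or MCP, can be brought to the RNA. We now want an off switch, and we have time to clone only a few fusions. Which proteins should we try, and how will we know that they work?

A hasty shortlist would leave out some of the strongest repressors. You would reason that a circle has no tail or cap, cross off the deadenylation and decapping factors, and pick a known circle-decay protein such as YTHDF2. Yet tethered CNOT7 or DCP1A can remove nine tenths or more of a synthetic circle's output. From YTHDF2, expect less than half, although that estimate applies to circles backspliced in cells, so the gap is approximate.

What an enzyme cuts tells you little about what it does when tethered. Catalytically inactive CNOT7 still represses, whereas DCP2, the decapping enzyme itself, appears ineffective on plasmid reporters. Recruitment of other machinery is a plausible but unproven explanation. So choose by measured activity, and never swap one subunit of a complex for another on trust.

First, fuse MCP to CNOT7 and to DCP1A. Keep TOB2, CNOT2, CNOT4 and ZC3HAV1 in reserve, since their support comes from plasmid reporters.

Second, test your actual format, because a plasmid lets the effector act on splicing or the linear precursor. Treat your circles with RNase R, check their purity on a gel, and supply each effector as capped, tailed mRNA.

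Third, seed 20,000 cells per well of a 96-well plate. The next day, transfect 100 ng per well of effector, target and a hairpin-free Renilla circle at 6:1:1.

Fourth, at 48 hours, divide firefly/Renilla with the effector by firefly/Renilla with Flag-MCP. Expect about 0.1 or less, and then work out onset and the lowest effective dose.

Fifth, confirm that repression needs the hairpins and that raw Renilla holds steady.

Finally, run junction-spanning RT-qPCR before you say "degraded." Unchanged RNA suggests translational repression, though RNA trapped in endosomes can hide decay. CNOT7 D40A tests the need for catalysis and is never your negative control.

The evidence comes from one luciferase system, so check your own cells, IRES and hairpin position, and do not promise complete shutoff.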